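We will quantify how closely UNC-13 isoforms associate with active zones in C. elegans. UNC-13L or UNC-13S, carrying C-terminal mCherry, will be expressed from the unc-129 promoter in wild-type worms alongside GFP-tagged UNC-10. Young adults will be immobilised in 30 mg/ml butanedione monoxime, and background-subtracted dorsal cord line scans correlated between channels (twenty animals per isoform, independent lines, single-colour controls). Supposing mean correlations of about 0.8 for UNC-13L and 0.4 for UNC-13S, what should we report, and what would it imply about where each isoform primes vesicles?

I'll follow the fusion from its synthesis in the DA and DB motor neurons to the dorsal cord. Could mCherry spoil it? The C-terminal region contributes to priming, but the sequences that distinguish the isoforms and direct UNC-13L to UNC-10 are at the far N terminus. Both carry the same tag, and damage would hardly create a close match to UNC-10 for just one. Rescue of an unc-13 mutant would establish function, but I see little reason to doubt the localisation.

On arrival, the fusion competes with native protein, so some excess may remain in the axon, along with any cleaved mCherry. That could lower a correlation, although UNC-13L's 0.8 shows that this promoter allows accurate targeting. At the final step, a very dim UNC-13S signal could also correlate poorly. To halve the value, though, noise would have to supply roughly three quarters of that channel's variance, which should be obvious in the scans.

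I would report mean correlations of about 0.8 and 0.4, with per-animal values, confidence intervals and representative traces. UNC-13L is closely associated with UNC-10-marked active zones, while UNC-13S is more diffuse and overlaps them partly. These numbers describe how well intensity patterns match, so they are not percentages of protein at active zones. They support UNC-13L priming near the active zone centre and UNC-13S priming over a broader region, including more distant sites. That remains an inference, since the images neither measure priming nor resolve tens of nanometres.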